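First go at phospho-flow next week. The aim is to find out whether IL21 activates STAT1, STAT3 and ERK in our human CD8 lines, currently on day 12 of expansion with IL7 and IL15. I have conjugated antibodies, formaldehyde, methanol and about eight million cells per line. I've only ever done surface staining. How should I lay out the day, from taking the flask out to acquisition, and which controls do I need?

Start the evening before by washing out IL7 and IL15 and resting the cells overnight in complete medium to lower background signalling. If your lines survive withdrawal poorly, rest for four hours that morning instead.

Stain with a fixable viability dye, wash, and distribute 500,000 cells per tube in 200 µl medium. Leave them at 37°C for an hour, since handling activates ERK. Add IL21 at 50 ng/ml for 5, 15 and 30 minutes, staggering the starts to finish together.

Stop by adding an equal volume of warm 4% formaldehyde directly for 10 minutes. Wash, loosen the pellet and add 1 ml ice-cold 90% methanol while vortexing. Leave for 30 minutes on ice, or pause overnight at minus 20°C. Wash twice in PBS with 1% BSA, spinning at 800 g, stain for an hour at room temperature, wash and acquire. Allow six hours.

For each line, include unstimulated cells and 15 minute positive controls: IFN alpha at 1,000 U/ml for both STATs and PMA at 50 ng/ml for ERK. Add single stains and fluorescence-minus-one controls, and compare median fluorescence with the unstimulated sample. Expect strong pSTAT3, weaker pSTAT1 and possibly little pERK.

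Check beforehand that your CD8 clone stains after methanol, and add PE or APC conjugates only after that step, because methanol damages them.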